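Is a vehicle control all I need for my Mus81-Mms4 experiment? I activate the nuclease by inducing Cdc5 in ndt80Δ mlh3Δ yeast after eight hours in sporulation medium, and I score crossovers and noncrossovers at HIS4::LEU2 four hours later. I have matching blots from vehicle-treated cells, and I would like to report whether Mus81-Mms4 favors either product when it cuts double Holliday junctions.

**Best answer:** No. Breaks keep forming during the arrest, and activated Mus81 probably cuts young intermediates otherwise headed for noncrossovers. Subtracting the vehicle culture can therefore create a false crossover bias.

Use a Rec104 anchor-away strain. Let junctions build for about seven hours, then stop new breaks with 1 µg/mL rapamycin. Induce Cdc5 roughly an hour later, provided that junctions and both products stay flat from then on with rapamycin alone. Within the induced culture, divide the rise in crossovers since induction by the rise in noncrossovers. Unbiased cutting gives about one.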